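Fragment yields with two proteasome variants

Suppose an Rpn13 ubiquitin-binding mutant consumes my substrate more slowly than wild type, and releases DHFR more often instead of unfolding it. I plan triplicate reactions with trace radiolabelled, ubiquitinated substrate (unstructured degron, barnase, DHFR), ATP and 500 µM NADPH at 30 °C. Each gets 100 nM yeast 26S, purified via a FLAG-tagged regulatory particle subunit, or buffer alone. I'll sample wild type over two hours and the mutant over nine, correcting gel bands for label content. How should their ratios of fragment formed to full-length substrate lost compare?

Your ratio measures a choice made after the proteasome has engaged the substrate and digested barnase: it either unfolds DHFR or releases it. After label correction, fragment formed divided by full-length lost is the release rate divided by the sum of the release and unfolding rates. Slower engagement delays both measurements together, so it does not itself alter that fraction. What matters is whether nine hours changes the conditions at that branch point.

NADPH decays at 30 °C, and losing it would make DHFR easier to unfold, hiding the mutant's defect. However, 500 µM is roughly a hundredfold or more above what binding requires. Nearly all of it would have to disappear, which is unlikely in a neutral to slightly alkaline buffer.

ATP has less margin. At a rough 50 to 100 ATP per proteasome per minute, 100 nM enzyme could use 3 to 5 mM in nine hours. Depletion and accumulating ADP could stall the reaction or exaggerate release. The usual regenerating system deals with this, so include one if your ATP mix doesn't already.

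The fragment could also be destroyed during the longer incubation, or generated by stray cleavage that buffer alone would not reveal. But released DHFR has lost its degron and is stabilised by ligand, making it a poor substrate, and purifying through the regulatory particle leaves little free core particle to clip the degron. Either process would need to rival normal turnover to overturn the comparison, and would probably show as a ratio drifting with time.

You should see a higher ratio for the mutant, even though its fragment may appear more slowly. Plot fragment formed against full-length lost, counting the ubiquitinated forms as full-length, and expect roughly straight lines with a steeper mutant slope. The different sampling windows are appropriate, and the shared first two hours give you a direct check.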